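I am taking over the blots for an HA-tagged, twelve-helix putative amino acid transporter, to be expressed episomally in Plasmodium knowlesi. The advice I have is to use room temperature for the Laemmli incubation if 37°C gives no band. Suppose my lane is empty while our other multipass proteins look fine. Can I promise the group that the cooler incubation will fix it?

No, I can only promise that it is the right thing to try first. In this parasite, a very hydrophobic protein can be absent from a 37°C blot and present after room-temperature treatment, while other multipass proteins tolerate the warmth. But that knowledge comes from working with one protein, without running the conditions side by side. A band near the detection limit also comes and goes with preparation, transfer or exposure, and in that case temperature would not reliably help.

I will lyse with protease inhibitors, digest with DNase I for 30 minutes at 37°C, and only then add an equal volume of 2X Laemmli buffer. After about 45 minutes on the bench, the sample goes beside an untagged control. I will look for faint specific bands, including about a fifth below the predicted mass.

If it stays blank, I will compare both temperatures on one fresh lysate before turning to transfer, construct and immunofluorescence. I will tell the group that the plasmid stays as it is until the room-temperature blot is done.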